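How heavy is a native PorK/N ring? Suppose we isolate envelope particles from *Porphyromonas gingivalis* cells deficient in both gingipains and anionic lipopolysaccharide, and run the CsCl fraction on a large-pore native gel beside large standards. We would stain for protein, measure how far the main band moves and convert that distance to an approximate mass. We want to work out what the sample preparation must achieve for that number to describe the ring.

A general stain reveals whichever proteins are abundant, so the main band can be assigned to the ring only if we know its contents. Centrifugation cannot guarantee those contents, because it sorts particles by sedimentation and density, whatever they are made of.

In this strain, the obvious choice of a needle-complex protocol, with lysozyme ahead of lysis, gives a fraction rich in OmpA-like proteins and poor in PorK/N. The strongest signal could therefore give the mass of something else. A denaturing gel would not settle the matter, since contaminants near 40 and 60 kDa resemble PorN at 45 kDa and PorK at 60 kDa.

It follows that we must remove those proteins while the rings remain large enough to pellet. This sequence does so and leaves PorK/N dominant.

1. Open the cells with 1% dodecyl maltoside (DDM) in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose and 5 mM MgCl₂, plus Benzonase and protease inhibitors, for 45 min on ice.
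2. Spin for 25 min at 10,000 × g and keep the liquid.
3. Spin that for 40 min at 142,000 × g and keep the pellet.
4. Disperse it in 50 mM Tris pH 7.5, 500 mM NaCl, 5 mM EDTA, 1% DDM and protease inhibitors, then treat with 0.5 mg/mL lysozyme at 37 °C for 15 min.
5. Pellet for another 40 min at 142,000 × g. This digest and second pelleting are the central change.
6. Resuspend in 10 mM Tris, 500 mM NaCl, 5 mM EDTA and 1% DDM, and centrifuge in 30% w/v CsCl for 17 h at 214,200 × g.
7. Dilute fractions in this buffer with 0.5% DDM, and pellet for 30 min at 543,200 × g.

The resulting particles lack PorL and PorM, and in DDM they come as paired rings, which may not be their state in the cell. Bound detergent also affects migration. We will therefore confirm the band by mass spectrometry, disregard aggregates in the well, and report an apparent mass for the pair.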